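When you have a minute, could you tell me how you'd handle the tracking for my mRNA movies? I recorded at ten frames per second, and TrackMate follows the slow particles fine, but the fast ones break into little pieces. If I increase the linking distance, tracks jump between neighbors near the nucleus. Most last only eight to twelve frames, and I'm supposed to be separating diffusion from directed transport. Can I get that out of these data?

Probably yes for the population and for clear runs, but eight to twelve frames is too short to classify individual tracks reliably from MSD curves.

I'd switch to TrackMate's Kalman tracker, which predicts position from velocity and so follows fast runs without a large search radius. Start with an initial radius just above your largest real step (about 0.3 to 0.5 µm for motor transport at this frame rate), a smaller search radius, and gaps of one or two frames. Keep the LAP tracker for diffusing particles, with merging and splitting off. Exclude the crowded perinuclear area consistently, and check a few dozen tracks by eye.

Then pool step sizes and turning angles by cell. Transport shows up as successive steps in the same direction. You could call a run at five or more aligned steps covering about 1 µm, then apply that rule to simulated diffusion to estimate false positives. Report the fraction of time spent in runs, since fragmentation inflates the number of fast tracks. Kymographs along the run paths make a good independent check.

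If fast particles are smeared or vanish between frames, linking won't rescue them. Record again at 20 to 30 frames per second with shorter exposures and sparser labeling in thin parts of the cell, and include a nocodazole control.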